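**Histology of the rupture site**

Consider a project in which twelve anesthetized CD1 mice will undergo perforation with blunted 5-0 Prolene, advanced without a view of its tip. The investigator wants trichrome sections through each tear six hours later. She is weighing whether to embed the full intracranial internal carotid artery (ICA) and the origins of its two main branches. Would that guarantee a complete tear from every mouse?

Most people would first embed just the bifurcation, where the filament is meant to exit. That can miss the tear, because the filament can pierce the proximal ICA or the proximal anterior cerebral artery (ACA), and resistance does not distinguish these sites. In freshly euthanized young adult female CD1 mice, half or more of punctures with blunted Prolene can be in the proximal ICA. Such injury also occurs in live mice, although its frequency there is unknown.

The longer specimen is the better choice, but no, it carries no guarantee. It includes the known sites, yet its reliability in yielding an intact tear has not been established.

Collect the ICA from the carotid canal onward, together with a middle cerebral artery stump and the proximal ACA. Mark the proximal end and start sectioning there. Where no complete breach is found, inspect the stump in the skull base, or try decalcifying bone and artery together. Since extra tissue costs little, the investigator should keep the whole segment from all twelve mice.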